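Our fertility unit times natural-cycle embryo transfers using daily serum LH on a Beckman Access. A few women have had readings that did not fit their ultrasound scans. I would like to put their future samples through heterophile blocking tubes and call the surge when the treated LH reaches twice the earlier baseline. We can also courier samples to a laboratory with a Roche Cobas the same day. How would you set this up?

Follow these women with untreated serum on the Cobas, establishing their baselines there too. Blocking tubes can counterfeit a surge on the Access: although most samples hardly shift, a considerable minority read about 2 to 40 times higher, while the same treated sera stay steady on Roche. No single correction factor can undo that.

How often this happens in adult women is poorly established. To check locally, measure several patient and normal sera with and without treatment on both systems. Never schedule a transfer from a post-treatment rise seen only on Beckman.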